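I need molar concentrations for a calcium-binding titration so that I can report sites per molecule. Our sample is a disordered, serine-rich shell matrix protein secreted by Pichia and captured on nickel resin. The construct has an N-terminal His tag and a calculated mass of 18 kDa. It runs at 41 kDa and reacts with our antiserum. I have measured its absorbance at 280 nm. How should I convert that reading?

Most people would divide by the path length and the whole construct's extinction coefficient, but you may have only part of that chain. O-glycosylated fragments can run far above the intact mass, and can copurify on nickel without a tag, probably through native histidine clusters. First identify the band's start by Edman sequencing, and check both ends with blots of constructs tagged at opposite termini. Then calculate the coefficient for the residues actually present. If the starts are mixed or the far end remains uncertain, postpone reporting sites per molecule.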